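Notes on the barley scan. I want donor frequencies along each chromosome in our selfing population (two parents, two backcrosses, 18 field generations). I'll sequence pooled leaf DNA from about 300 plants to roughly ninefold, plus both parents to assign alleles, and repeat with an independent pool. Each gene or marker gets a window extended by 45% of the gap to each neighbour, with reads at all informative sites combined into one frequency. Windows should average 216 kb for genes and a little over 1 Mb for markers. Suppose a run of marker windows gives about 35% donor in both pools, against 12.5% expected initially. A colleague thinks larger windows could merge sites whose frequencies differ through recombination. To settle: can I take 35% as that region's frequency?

Yes, about 35% is a sound estimate of the donor frequency across that region.

My colleague's concern would matter if frequency changed appreciably within a megabase, which requires many plants to carry breakpoints inside a window. Barley averages roughly 0.2 cM per Mb, rising to perhaps one or two near the chromosome ends. Selfing also halves heterozygosity each generation, so the backcrosses and 18 field generations amount to only a handful of meioses that can effectively reshuffle donor segments. Those segments should typically span tens of megabases or more, and only a few percent of chromosomes at most should switch ancestry within a window. Sites in one window therefore share nearly the same frequency. Averaging might slightly soften the region's edges, but it would not create a run of elevated windows.

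Combining sites also overcomes the noise of ninefold coverage, and the independent pool agrees. Sampling 300 mostly homozygous plants contributes a standard error of roughly three percentage points per pool. I will report about 35% donor, nearly three times the starting expectation.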